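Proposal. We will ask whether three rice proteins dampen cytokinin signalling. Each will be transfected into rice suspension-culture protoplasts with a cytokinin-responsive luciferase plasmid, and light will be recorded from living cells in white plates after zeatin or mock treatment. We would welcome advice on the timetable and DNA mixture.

Review. Your reporter can be made before its stimulus arrives. Whatever collects during that interval becomes background, which may obscure a later rise, and an inhibitor can only be recognised if there is a clear rise to remove. If luciferase builds up in your resting cells, all three proteins could be wrongly judged inactive.

In Arabidopsis suspension protoplasts, an overnight wait hides most ARR5 reporter induction, probably for this reason. Readings should start about six hours after transfection, and even then the response is weak without a co-expressed B-type regulator such as ARR2.

For rice this is only a suspicion, so run a pilot. Compare starts at six hours, eight hours and overnight, each with 0, 0.5, 1 and 2 µg of B-type regulator plasmid per 200,000 cells. Add hormone after an hour of baseline, and adopt the combination with the largest zeatin-minus-mock signal relative to replicate scatter.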